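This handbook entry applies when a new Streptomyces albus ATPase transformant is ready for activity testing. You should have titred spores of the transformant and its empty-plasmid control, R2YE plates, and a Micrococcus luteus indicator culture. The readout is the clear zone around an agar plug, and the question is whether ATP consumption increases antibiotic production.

Compare the strains at about 10³ viable spores per plate.

1. Spread 100 µL at 10⁴ spores per mL, because crowding can activate the control, probably through starvation, and mask the construct.
2. Add 10⁴- and 10⁵-spore plates to test this locally, as the evidence is sparse and inconsistent across labs.
3. Sample after 72 hours at 28 °C. Use a density with steady growth and small control zones, so that an increase can show.
4. Check negatives by LC-MS, since dense cultures with matching zones may still differ chemically.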